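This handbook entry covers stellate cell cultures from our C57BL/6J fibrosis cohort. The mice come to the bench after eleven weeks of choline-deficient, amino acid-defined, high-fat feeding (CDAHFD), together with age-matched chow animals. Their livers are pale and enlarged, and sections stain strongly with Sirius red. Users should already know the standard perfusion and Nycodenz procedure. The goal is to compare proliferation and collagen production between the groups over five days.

1. **Put antibiotics in everything after the EGTA perfusion.** Digestion, wash, gradient, staining and sort buffers all receive penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. This matters most, because technique that keeps chow cultures clean can leave CDAHFD cultures consistently contaminated. The likely source is gut bacteria already lodged in the liver, beyond the reach of any filter.
2. **Include antibiotics in the medium, and match the controls.** Some bacteria may survive, and we do not know how these doses affect longer cultures.
3. **Begin with one mouse from each group and a buffer blank.** Examine the wells daily. Growth in the CDAHFD wells alone implicates the tissue, which liver 16S qPCR can help confirm.
4. **Digest with 375 U/mL collagenase I and 2 U/mL dispase.** Scarred liver needs about twice the usual enzyme. Deliver 50 mL at 6 mL/min, then hold the minced tissue at 37°C for 25 minutes.
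5. **Clear the fat before the gradient.** Spin for 15 minutes at 600 g, remove the floating layer and wash in PBS. Washing in Gey's solution risks losing cells.
6. **Record both blue and green autofluorescence.** Excite at 405 and 488 nm, and let chow cells define the green boundary. Fibrotic livers still yield droplet-packed cells, and a blue gate alone may pool these large, green cells with quiescent ones.
7. **Sort through a 100 µm nozzle at 25 psi.** The large cells break easily. Plot 561 nm side scatter on a linear axis and inspect trial fractions, rejecting opaque, evenly bright cells. Prefer medium scatter, where roughly half should be intact.
8. **Count by hand and plate the same day.** Sorter events overstate recovery, and around a fifth of the cells may be dead.
9. **Stain for desmin, CD45 and F4/80, avoiding green fluorophores.** The green cells are probably stellate cells, but they share features with macrophages.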